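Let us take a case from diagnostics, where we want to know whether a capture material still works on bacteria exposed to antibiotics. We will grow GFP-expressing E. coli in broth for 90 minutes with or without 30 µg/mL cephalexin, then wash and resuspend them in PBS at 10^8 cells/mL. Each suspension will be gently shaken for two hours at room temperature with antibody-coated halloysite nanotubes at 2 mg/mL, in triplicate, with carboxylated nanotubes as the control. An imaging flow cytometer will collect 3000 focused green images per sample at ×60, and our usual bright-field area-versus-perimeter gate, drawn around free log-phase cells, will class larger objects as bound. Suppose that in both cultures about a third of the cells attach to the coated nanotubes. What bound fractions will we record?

The gate assumes that an unbound bacterium is the size of a normal log-phase cell, roughly 2 to 4 µm long. Cephalexin blocks septum formation while allowing elongation. With mass doubling every 25 to 30 minutes, 90 minutes gives roughly eight- to twelvefold growth without division, producing filaments around 15 to 40 µm long. Their area and perimeter will be several times the normal values, whereas only about a doubling would take many outside the gate.

Washing removes the drug, but two hours in nutrient-free PBS at room temperature should allow little division. Some filaments may lyse, but those retaining GFP will be counted as large objects whether or not they carry clay.

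An opposite error is possible because a single tube, roughly 1 µm by 0.1 µm, adds little to a cell's outline. However, 2 mg/mL supplies on the order of a thousand tubes per cell, often in clusters, so most captures should be visible. This error is much smaller than that from filamentation.

The untreated culture should therefore record roughly a third bound, with a low carboxylated control. The cephalexin culture will record most cells as bound, probably 90% or more, with both coated and carboxylated tubes. That apparent improvement is an artefact, and subtracting a nearly saturated control will not recover the true third. Attachment should instead be scored by a nanotube-specific signal, such as a far-red label overlapping the GFP cell, with thresholds checked on nanotube-free samples of each culture.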